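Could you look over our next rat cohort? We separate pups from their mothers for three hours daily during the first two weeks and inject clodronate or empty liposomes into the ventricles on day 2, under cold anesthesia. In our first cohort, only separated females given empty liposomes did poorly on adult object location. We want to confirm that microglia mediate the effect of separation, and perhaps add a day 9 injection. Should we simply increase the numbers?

Spend the extra animals on saline and uninjected groups, both separated and normally reared. Every impaired rat so far also received anesthesia, a needle and particles that microglia ingest. Separation may need that additional challenge to cause a deficit, and clodronate would remove the cells responding to both. This explanation is unproven, but enlarging the same groups cannot exclude it.

Run all four treatments together. For each sex and treatment, calculate separated minus normally reared performance. Then estimate three interaction contrasts with confidence intervals. The saline effect minus the uninjected effect tests the procedure, empty liposomes minus saline tests the vehicle, and clodronate minus empty liposomes tests depletion. Your interpretation is supported if the three controls show comparable impairment and clodronate reduces it.

Collect extra brains a day after saline or empty liposomes at each age, and score the proportion of unbranched microglia. If you add day 9, match anesthesia where possible and check that the separation effect replicates across vehicle cohorts. Also track microglial recovery and look for clodronate effects in normally reared animals.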